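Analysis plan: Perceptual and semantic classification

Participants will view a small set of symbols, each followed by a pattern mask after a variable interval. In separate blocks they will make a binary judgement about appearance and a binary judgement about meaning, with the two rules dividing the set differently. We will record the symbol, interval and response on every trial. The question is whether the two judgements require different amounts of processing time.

The conventional design gives all symbols identical settings and calibrates pooled accuracy, but this overlooks how unequally one mask may hide them. When poorly seen symbols share an answer under one rule, participants can score by giving that answer whenever nothing appears. We will therefore prioritise matching detection symbol by symbol.

1. A present/absent pilot will use the intended mask, jittered in position, with 50% blanks. Symbols will be interleaved across onset intervals from chance to ceiling.
2. For each participant, symbol and interval, we will compute d′ = z(hit rate) − z(false-alarm rate) against the shared blanks, with bootstrap confidence intervals.
3. At intermediate intervals, we will check whether weakly detected symbols share a response under either rule.
4. We will change individual contrasts or stroke widths, the mask, or the symbols themselves, and retest. The residual gain, (c − 0.5)(b − a)/2, must be small beside our expected effect. Here a and b are the probabilities of seeing two equally frequent categories, and c is the proportion of unseen trials assigned to the first.
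5. Each symbol will keep its settings across judgements, at common intervals that keep both off floor and ceiling.
6. The main experiment will include a detection block, and errors will be tabulated by symbol.
7. Each participant will be fitted with a seeing probability s = 1 − exp(−(interval/α)^β) and accuracy s + (1 − s)g, where g is that task's probability of guessing the symbol's correct response. Blanks will have their own curve for seeing absence.
8. With β common, AICc will compare one α per symbol, shared across tasks, against one α per task. If the symbol model wins, an accuracy gap will not establish different processing.

Evidence for this approach is limited, and matching is untested, hence the repeated detection block. Matching does not equate the features each judgement needs, and U-shaped masking would require another curve.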